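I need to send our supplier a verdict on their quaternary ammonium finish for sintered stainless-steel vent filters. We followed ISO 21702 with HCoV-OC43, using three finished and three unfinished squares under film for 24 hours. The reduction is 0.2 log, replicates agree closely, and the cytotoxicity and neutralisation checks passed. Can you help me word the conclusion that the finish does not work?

Your reference is bare steel filter that stayed wet for a day. Such a surface can remove four or more log of recoverable OC43 unaided, hiding a working finish, and neither check you mention would reveal it. Hold the verdict and see whether the unfinished squares lost much more than 1 log.

Repeat with three empty sterile plastic dishes, using identical inoculum, film, incubation and recovery. Obtain mean log₁₀ titres per cm² for immediately recovered steel (U₀) and for incubated plastic (P), unfinished steel (U) and finished steel (C). Report U₀ − P as natural decay, P − U as steel activity and U − C as the standard result. Add P − C, labelled as a nonstandard measure of the whole article.

If U lies far below P, dry 75 µL of virus on 2.5 cm squares and on plastic, uncovered in the cabinet for about three hours, then titrate. Credit U − C to the finish only if U now stays near P. This behaviour is documented for just one filter material, so your own controls must decide.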